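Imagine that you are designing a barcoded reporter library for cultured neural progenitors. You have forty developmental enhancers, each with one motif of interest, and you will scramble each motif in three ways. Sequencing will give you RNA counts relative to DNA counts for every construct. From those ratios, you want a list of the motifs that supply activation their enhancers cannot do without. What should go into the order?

You might think that three silent scrambles would settle it. But in the mouse Shh limb enhancer, different substitutions at one site switch a reporter off, while cutting away the whole end, site included, leaves appreciable expression. Flip the segment around one of those substitutions, and expression returns. Be ready for such behavior in your library, and check for it.

For each enhancer, add two nested truncations that remove the motif and its surroundings. Where you must delete internally, remember that you also change spacing. Divide each construct's ratio by that of its wild type in the same cells.

When scrambles and removal both lower activity, lost activation is supported, though removal takes other sites too. When only scrambles do, invert the segment with and without a scramble, using different breakpoints. Rescue, with an active unmutated inversion, shows that the silencing depends on context. Before ruling out activation, especially without rescue, mutate adjacent sites alone and with the scramble, and watch for expression to rise. Save claims about distant genes for native edits.

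So put the deletions in this order, and hold the inversions for enhancers whose results conflict.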